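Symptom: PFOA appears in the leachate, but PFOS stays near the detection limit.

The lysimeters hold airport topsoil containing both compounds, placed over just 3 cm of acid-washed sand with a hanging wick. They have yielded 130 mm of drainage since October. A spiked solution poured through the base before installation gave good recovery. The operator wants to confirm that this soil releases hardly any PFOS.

Likely cause: Even thin sand, once drained, holds PFOS at air-water interfaces while delaying PFOA much less. Allow roughly 65 mm of drainage per centimetre, a provisional figure that could be out severalfold. Your bed may need about 200 mm before PFOS emerges.

Remedy: Extract the sand and its pore water, and include both in the soil's release. Repeat the recovery test with a conservative tracer at unsaturated field flow, since flooding removes the interfaces. Rebuild without a bed, or with one whose delay is under about a tenth of seasonal drainage.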